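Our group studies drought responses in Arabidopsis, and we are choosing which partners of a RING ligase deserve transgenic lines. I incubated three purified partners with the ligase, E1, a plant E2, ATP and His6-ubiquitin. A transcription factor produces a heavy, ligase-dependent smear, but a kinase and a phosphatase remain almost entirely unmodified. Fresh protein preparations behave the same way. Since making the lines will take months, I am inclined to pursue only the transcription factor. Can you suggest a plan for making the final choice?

Keep all three until you have tried untagged ubiquitin. A His6 tag on ubiquitin can sharply reduce modification of one protein even while the same ligase works well on another. Your smear shows that the enzymes are active, but it cannot show that the kinase and phosphatase had a fair test. Fresh preparations would meet the same obstacle.

The evidence for this is qualitative and comes from a different ligase, so treat it as a possibility to check in your plant system.

1. Assay each partner with His6-ubiquitin and untagged ubiquitin in parallel, at the same concentration. Preserve your present E2, enzyme amounts, buffer and temperature. Include controls lacking ligase. A further set with Flag-ubiquitin can help show whether any effect is specific to His6, although Flag may have effects of its own.
2. Remove samples into SDS buffer at roughly 0, 2, 5, 15, 45 and 90 minutes.
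3. Detect the partners themselves, since an anti-His blot cannot see untagged ubiquitin. Quantify the unmodified band, U, without saturation, and calculate the fraction converted as 1 − U(t)/U(0).
4. Compare the two ubiquitins for each partner. If the kinase or phosphatase speeds up while the transcription factor stays the same, the tag distorted your shortlist. If everything speeds up similarly, suspect the tagged stock or a general tag defect. If nothing changes, try other E2s and check folding, binding and any modification needed for recognition.
5. Order the partners by their initial ligase-dependent conversion rates with untagged ubiquitin. Smear intensity depends on the antibody and should not decide this.

The transcription factor remains a valid in vitro substrate whatever happens. This short experiment tells you whether the other two deserve lines as well, and you will still need the plants to establish regulation during drought.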